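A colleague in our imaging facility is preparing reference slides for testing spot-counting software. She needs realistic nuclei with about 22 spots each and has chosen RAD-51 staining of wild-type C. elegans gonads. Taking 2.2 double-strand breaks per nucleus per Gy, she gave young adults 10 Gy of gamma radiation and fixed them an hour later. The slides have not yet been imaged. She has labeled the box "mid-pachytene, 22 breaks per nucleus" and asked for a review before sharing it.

These slides will probably show about 12 foci per nucleus, so accurate software would appear to miss nearly half the spots. Such a count would not by itself indicate poor staining either.

The error lies in the conversion factor. Standard break yields derive from mammalian cells and from crossover markers at low doses. Visible foci accumulate at about a third of that rate, roughly 0.7 per Gy at one hour, and reach only about 25 in total at 30 Gy. I recommend remaking the set as follows.

Begin with dose ≈ (target foci − 5) / 0.7, which applies from about 10 to 30 Gy. For 22 foci, this gives about 24 Gy. The relation comes from a single laboratory and others have had mixed results, so it needs checking on our equipment.

Run a pilot at 0, 10, 20, 30 and 45 Gy, irradiating 22 to 24 hours after L4 and keeping the one-hour fixation. Include two biological replicates, with at least six gonads per dose in total.

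Collect stacks at 0.2 micrometer intervals, deconvolve them, and count by hand in three dimensions. For merged tracks, divide the length by the mean diameter of a single focus. Mark the mid-pachytene region for users, because premeiotic and late pachytene nuclei carry fewer foci. Leave out the intensely stained apoptotic nuclei near the mid-to-late pachytene transition.

Read the dose for 22 foci from those counts and verify it on a separate batch. A tagged strain, mutant, new imaging method or different recovery time would need its own calibration.

For realistic spacing, trace stained axes and check that about 80% of foci occupy the outer thirds. Stay at or below 30 Gy if possible, as this preference is essentially gone by 60 Gy.

Lastly, label the box with the dose and measured foci per nucleus. The true break number remains unknown.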